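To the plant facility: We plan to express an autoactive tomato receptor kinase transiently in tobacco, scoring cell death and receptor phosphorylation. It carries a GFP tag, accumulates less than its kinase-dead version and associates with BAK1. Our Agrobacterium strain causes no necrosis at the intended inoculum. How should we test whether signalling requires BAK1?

Injury from Agrobacterium is the usual worry, but your inoculum is harmless. Consider instead that you will be interfering with one member of a complex. Parts that touch often support each other, so a change aimed at one function can damage a second, and the first gets all the credit. A mutation meant to stop the kinase BRAF pairing also weakens its binding to certain drugs, making their effects look too dependent on pairing.

Silencing BAK1 might likewise cost you receptor and exaggerate BAK1's signalling role. It lowers SOBIR1 protein in Nicotiana benthamiana, although inactivating SOBIR1's own kinase raises it. For your receptor this is only a suspicion.

If you silence, compare receptor immunoprecipitated from equal total protein before collapse, and treat a drop as confounding. Also co-express wild-type or dominant-negative BAK1 in unsilenced leaves, match receptor levels, and compare cell death and phosphorylation per unit of receptor.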